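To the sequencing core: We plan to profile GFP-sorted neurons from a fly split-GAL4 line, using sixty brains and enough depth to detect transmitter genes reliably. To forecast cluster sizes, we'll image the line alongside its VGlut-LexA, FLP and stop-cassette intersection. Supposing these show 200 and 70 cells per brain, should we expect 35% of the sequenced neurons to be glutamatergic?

Reply: Missed transcripts are the usual concern, but your planned depth covers that. I'm more interested in your fraction, whose top and bottom come from different genotypes. A ratio describes composition only if everything on top also belongs underneath, and two reporters offer no such guarantee.

We'll be sorting from the 200, while some of the 70 may not be among them. In that case your forecast is too high, and a perfectly good run would look as though we had selectively lost glutamatergic neurons.

Flip-out intersections can apparently mark many cells that the parent reporter doesn't. Why is unknown, and there's too little evidence to offer a correction factor, so please don't set 35% as the benchmark or 130 as the remainder. Instead, run VGlut in situ hybridisation on intact brains of the exact genotype you're sending, since the antibody labels cell bodies poorly. In each brain, divide the cells positive for both VGlut and GFP by all GFP cells, and send us that fraction, with its spread, as the forecast.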